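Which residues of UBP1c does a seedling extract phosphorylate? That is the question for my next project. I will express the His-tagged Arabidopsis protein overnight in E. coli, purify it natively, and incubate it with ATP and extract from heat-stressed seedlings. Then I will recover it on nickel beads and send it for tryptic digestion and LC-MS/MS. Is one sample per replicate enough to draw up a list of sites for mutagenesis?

Best answer: No, each replicate needs a partner without extract. Your protein's relative AtUBP1b has no kinase domain, yet comes out of E. coli phosphorylated on serine, threonine and tyrosine, presumably by host kinases. The evidence stops at that protein, but if UBP1c does the same, your list will mix bacterial sites with plant ones.

1. Reserve part of the same preparation for a mock reaction with ATP and extraction buffer. Carry it through the same beads, digestion and analysis. This is the most important step, and it belongs in every blot and site map.

2. Check the stock. Treat 10 nmol with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2, for 1 hour at 30 °C. Treat a known phosphoprotein too, to show that the enzyme and antibodies work.

3. Blot about 5 µg per lane, treated and untreated, with phosphoserine and phosphothreonine antibodies.

4. If the untreated lane is blank, proceed, but keep the mock, since these antibodies miss tyrosine and some other sites. If treatment erases the signal, the phosphate was real, so use treated protein for both reactions after removing or inhibiting the phosphatase. If signal remains, use mass spectrometry or a Phos-tag gel to separate phosphate from antibody background.

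Be prepared for that last outcome. As far as unquantified blots show, AtUBP1b's lower band clears while its upper band only fades, even with double the enzyme. Nobody has established whether its tyrosines are cleared.

5. Compare each phosphopeptide between the paired samples, normalised to the amount of UBP1c. A site present in both can still count if the extract clearly raises it.

Take forward for mutagenesis only the sites that rise above the mock.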